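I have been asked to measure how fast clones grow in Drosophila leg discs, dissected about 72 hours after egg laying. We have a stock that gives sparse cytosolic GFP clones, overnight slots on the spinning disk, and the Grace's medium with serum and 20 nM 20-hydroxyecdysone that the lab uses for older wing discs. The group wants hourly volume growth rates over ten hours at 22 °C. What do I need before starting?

The medium needs thought first. It was developed mainly for older discs, and young tissue can look intact while its growth slows. If I simply film, I may measure the culture's limits. Extracellular adenosine can inhibit fly cell proliferation, and larvae clear it with secreted deaminases, so I will add fresh adenosine deaminase (ADA) at 8.3 ng/ml. That is 41.5 µl of a 10 µg/ml dilution per 50 ml.

The support for this is qualitative and comes from young wing discs, so leg discs need a pilot. I will put siblings into ADA or vehicle from dissection, then score late volume growth and mitoses. Some will stay unimaged to reveal light damage. I should record the enzyme's specific activity in case I need to titrate.

For each hourly volume, I will average three consecutive frames, then plot ln(V₂/V₁)/(t₂ − t₁) against time, since an overall mean could hide a stall. If ADA prolongs growth, the stall depended on the medium. If it does not, I will examine oxygen, compression and insulin signalling.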